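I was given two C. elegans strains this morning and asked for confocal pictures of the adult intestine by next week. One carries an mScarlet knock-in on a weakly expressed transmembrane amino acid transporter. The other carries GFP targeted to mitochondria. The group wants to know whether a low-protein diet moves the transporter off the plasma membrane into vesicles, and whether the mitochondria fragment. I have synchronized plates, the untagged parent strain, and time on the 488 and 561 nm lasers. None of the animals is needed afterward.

Gut granules glow in both channels, so in live worms I could easily mistake them for transporter vesicles. More laser power would brighten them too. Brief heat fixation nearly eliminates that glow, and a transmembrane tag should generally keep its brightness and position.

I'll rinse the transporter worms in S medium without levamisole, leave a minimal volume, add about 1 ml of 95°C water, and cool promptly. I'll try exposures from a few seconds to a minute and keep the shortest that clears the granules.

The mitochondrial strain must stay alive. Heat dims or disorganizes mitochondrial reporters, as it does soluble, peripheral membrane and nuclear interior ones, and I might score that damage as fragmentation.

The evidence for this treatment is limited, so I need live and fixed siblings, tagged and untagged, imaged on one day with identical settings. Untagged worms will show whether the granules went dark. Granule-free regions of tagged worms will show whether both pattern and brightness survived. Heat also rounds the lumen, so any apical intensity measurement needs checking against live animals.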